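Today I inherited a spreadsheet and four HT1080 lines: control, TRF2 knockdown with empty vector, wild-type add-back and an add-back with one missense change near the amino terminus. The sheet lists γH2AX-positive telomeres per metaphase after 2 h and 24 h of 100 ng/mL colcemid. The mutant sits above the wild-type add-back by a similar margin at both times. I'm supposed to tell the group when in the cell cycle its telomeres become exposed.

Subtracting the early excess from the late one would leave almost nothing, and I'd announce an interphase defect. Yet I'd get the same sheet if the telomeres opened soon after mitotic entry. The customary four-hour lag depends on TRF2, and a single basic-domain change may cut it short. For now, the origin stays unassigned.

What separates these explanations is untreated interphase nuclei. I'll count 45 per line in three biological replicates, alongside fresh spreads, 15 at 2 h and 30 at 24 h. For each replicate I'll compute mutant minus wild-type add-back within each preparation. Nuclei and spreads resolve foci differently, so I won't subtract one from the other.

If mutant nuclei are elevated, the metaphase foci may be at least partly carried over. If they match the add-back, I'll call it accelerated mitotic deprotection, provided knockdown visibly damages interphase telomeres and wild-type TRF2 rescues them. The control line will show me the ordinary 24 h response.

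Support for acceleration is narrow and comes from fibroblasts. Before committing to it here, I'll look specifically at G2 cells and try shorter colcemid pulses.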